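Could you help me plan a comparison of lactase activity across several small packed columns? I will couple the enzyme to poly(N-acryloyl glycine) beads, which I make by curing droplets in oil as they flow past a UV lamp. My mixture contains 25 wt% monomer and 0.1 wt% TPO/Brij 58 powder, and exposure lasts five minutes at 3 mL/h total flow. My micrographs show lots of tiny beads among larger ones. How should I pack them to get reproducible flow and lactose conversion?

Remake the beads before you work on packing. Tiny beads fill the gaps between large ones, raising resistance, and mixed sizes give the lactose unequal diffusion distances.

My first suspect is your initiator. About 95% of that powder is surfactant, and your dose can weaken the oil–water interfacial tension enough to make the nozzle jet.

Cut the powder a hundredfold, to 0.001 wt%. Make a stock of 10 mg in 10 g of water and use 50 mg in 5 g of mixture. Confirm gelation by photorheology, settling on the lowest dependable loading. Stay at 25 wt% monomer, near pH 3, without calcium.

Then extend the illuminated tubing to 1 mL, which gives 20 minutes at your flow. Go longer if that is less than ten film gel times, and adjust the oil until drops detach regularly.

This dose has little testing across rigs, so check FTIR conversion and measure about 100 beads in oil. If you see debris, add exposure first. Pack your columns once the diameter coefficient of variation is under 10%.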